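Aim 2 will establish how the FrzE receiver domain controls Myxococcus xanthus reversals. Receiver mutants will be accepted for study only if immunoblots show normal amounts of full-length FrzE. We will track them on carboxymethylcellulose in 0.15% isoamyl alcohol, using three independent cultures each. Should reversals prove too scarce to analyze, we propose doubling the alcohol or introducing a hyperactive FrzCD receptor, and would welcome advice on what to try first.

An unstable protein is the usual suspect when a mutant does little, but your immunoblot requirement covers that. I am more troubled that both fallbacks answer infrequent switching with more stimulation, in a pathway missing an inhibitory part. They assume that frequency always climbs with activity. Once inhibition is lost, strong activation can instead silence a switch. Excess signal is the probable reason, although the molecular mechanism is unresolved.

Your mutations target the inhibition, and your starting dose already saturates wild type. Scarce reversals are thus the expected outcome. More alcohol pushes further the wrong way, and hyperactive FrzCD also suppresses reversals in a receiver mutant. After both attempts failed, you would seem to have a strong case that the domain is essential for activation.

Please rewrite the contingency around lowering the signal. Receiver mutants reverse more often than wild type at low stimulus and nearly stop at high stimulus, so first titrate down to zero alongside wild type and a kinase null, sampling closely near 0.075%. Next, delete the amplifier FrzZ and retest at 0.15%. Over-signaling predicts recovery to the moderate frequency of a frzZ single mutant, while a signaling deficit predicts none. Keep hyperactive FrzCD as an alcohol-free control: frequent reversals with that receptor alone, but few when it is combined with your mutation, would show that the collapse does not depend on alcohol toxicity.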